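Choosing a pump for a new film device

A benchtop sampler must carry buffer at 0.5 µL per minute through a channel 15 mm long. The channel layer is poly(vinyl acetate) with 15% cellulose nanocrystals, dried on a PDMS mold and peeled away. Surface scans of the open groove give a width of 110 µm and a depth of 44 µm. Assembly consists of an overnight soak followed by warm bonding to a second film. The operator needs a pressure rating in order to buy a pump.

The usual approach is to put the scanned depth into the flow equation, but that depth does not survive assembly. Expect only 11–22 µm to remain. Even halving the height raises the predicted resistance about sevenfold.

Correct the fabrication first. Leave the dried film on its mold and heat-press it between PTFE sheets at 90 °C for one hour, at the lowest pressure that keeps trial channels open through bonding. Treat the cover likewise on its flat slab. Cool and demold, soak overnight in deionized water at 20 °C, and bond for 15 minutes at 50 °C.

Next, section several bonded devices and measure height h and width w. Calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length and Q is flow rate. The result is only approximate for distorted channels, so check it with a pressure sensor before buying. Reject any device that bubbles anywhere except its outlets when air is pushed through it underwater.

If the sampler is later implanted, narrow it to about 50 µm, since wide channels collapse despite pressing.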